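How much does a precise result say about what another method would give? In brain imaging, tinnitus patients can show larger responses than controls in a small auditory nucleus when it is outlined by hand, yet no clear difference when a standard template is used. Nobody knows why.

In palaeontology, the program PyRate estimates fossil preservation rates. When its fast sampler is combined with rate variation among lineages, each run can look steady while separate runs disagree widely, probably because each explores only some of the possible solutions. In both fields, the error bar omits whatever stayed fixed while it was calculated.

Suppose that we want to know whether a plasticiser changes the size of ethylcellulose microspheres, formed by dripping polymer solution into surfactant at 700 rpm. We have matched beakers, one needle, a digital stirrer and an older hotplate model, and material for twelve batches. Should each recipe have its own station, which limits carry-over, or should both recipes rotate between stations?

Dedicated stations would lock each recipe to one apparatus. Like a single outline or a single run, each stirrer could give consistent numbers with an invisible offset, and we would credit that offset to the plasticiser, or lose a real effect beneath it. Unlike those analyses, this could not be redone at a computer.

With PEG-PLGA particles, equally set stirrer models can differ by about a third in mean diameter, probably through the agitation they actually deliver. For ethylcellulose this is a suspicion, but neither agreeing replicates nor an estimate from the size–speed relationship can dismiss it. Rotate, therefore, making three batches of each recipe on each stirrer with matching bars, and washing between them. With batches as replicates, fit log(mean diameter) = formulation + stirrer + interaction. Look for the plasticiser's effect on both machines, and report it separately for each if its size differs.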